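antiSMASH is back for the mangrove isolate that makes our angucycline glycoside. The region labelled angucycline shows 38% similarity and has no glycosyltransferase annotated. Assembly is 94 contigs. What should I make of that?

Most likely you have the right cluster, split across contigs. The 38% is the share of genes in the reference cluster with a hit in your region, rather than sequence identity, so a truncated cluster scores low. Check whether antiSMASH flags the region as lying on a contig edge.

Either way, search the whole assembly by tBLASTn with angucycline glycosyltransferases, such as UrdGT2 and the landomycin enzymes, plus an NDP-glucose 4,6-dehydratase if your sugar is a deoxysugar. Small contigs carrying only sugar genes often go unreported. Hits near contig ends support a split, and Nanopore sequencing, usually a few hundred dollars or less, should join them.

If the region sits well inside a contig, inspect about 20 kb either side for missed or frameshifted genes. Failing that, the glycosyltransferase may be encoded elsewhere, which is especially plausible for a plain glucoside or rhamnoside.

Another cluster could also make your compound. Confirm that this one has both ketosynthase subunits, an acyl carrier protein and angucycline-type cyclases, and compare any other type II PKS regions. If one has a complete core plus genes for your sugar, provisionally assign it the whole molecule even without an angucycline label, since moderate similarity reflects ancestry more than product. That clue doesn't always hold, so test whichever candidate you choose with a ketosynthase knockout.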